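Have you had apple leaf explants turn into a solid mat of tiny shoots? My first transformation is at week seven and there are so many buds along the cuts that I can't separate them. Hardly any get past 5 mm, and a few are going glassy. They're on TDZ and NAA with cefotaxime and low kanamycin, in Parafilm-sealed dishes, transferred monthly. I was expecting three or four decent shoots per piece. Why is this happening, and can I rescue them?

This is a common response of apple to prolonged TDZ, and it is usually rescuable. TDZ induces masses of buds but suppresses their elongation, while sealed dishes and monthly transfers encourage glassiness. Low kanamycin probably adds to the crowd by letting untransformed buds through.

Cut the mats into clumps about 5 mm across without trying to separate individual buds, and discard the wettest tissue. Move them to TDZ-free MS with 0.5 to 1 mg/l BA, 0.1 mg/l IBA and, optionally, 0.2 to 0.5 mg/l GA3. Use 0.8% agar in vented jars or deep dishes with micropore tape, keep both antibiotics, and transfer every two to three weeks. TDZ's effect lingers, so allow two or three passages. If they stay stunted or glassy, halve the BA or try meta-topolin.

Once shoots reach 1 to 2 cm, take them off individually and test them on about 50 mg/l kanamycin beside untransformed shoots. Expect many to bleach, and confirm survivors by reporter or PCR. Track the explant and position each came from, since neighbors may be the same event.

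Next time, move explants off TDZ as soon as buds appear, usually at three to four weeks, and set the kanamycin level with a kill curve on your own cultivar.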